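It is tempting to call an inactivator of the signalling protein TC10 ineffective when it fails to lower a fluorescent activity signal. But if the cells were lifted with trypsin, the signal has already collapsed, for reasons still unresolved.

Sparse colonies can mislead too. Candida mutants lacking the protective sugar trehalose lose viability in the saline used to dilute them for counting, probably through osmotic shock. Each assay blames the biology for something that happened on the way to measurement.

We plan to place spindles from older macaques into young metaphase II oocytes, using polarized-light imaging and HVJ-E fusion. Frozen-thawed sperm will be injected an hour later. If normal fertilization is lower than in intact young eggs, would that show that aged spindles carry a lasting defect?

These eggs also undergo a procedure that could change them before their performance is measured. Transfer takes the place of trypsin or saline, and any fertilization it costs would be charged to age.

In mouse oocytes, even HVJ-E transfer can cause premature activation, letting meiosis proceed during the wait for sperm. Laboratories disagree, so treat this as a possibility to test in macaques. Include young-to-young transfers, and stain spare eggs for anaphase just before injection. In sibling oocytes, inject first, then immediately exchange spindles in the lowest workable cytochalasin B dose (2.5 µM in mice), fuse rapidly and wash. If the order is responsible, fertilization should move toward that of intact eggs.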